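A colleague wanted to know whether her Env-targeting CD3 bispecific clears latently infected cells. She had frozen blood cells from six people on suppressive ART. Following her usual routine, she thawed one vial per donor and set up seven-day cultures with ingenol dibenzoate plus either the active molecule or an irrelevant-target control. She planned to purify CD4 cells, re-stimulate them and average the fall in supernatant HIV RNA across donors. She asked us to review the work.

Her control avoids crediting the bispecific with the agonist's effect, but leaves a null result ambiguous. A PKC agonist alone can lower the second response, possibly by depleting or desensitizing responsive cells, and so hide a working bispecific. If half her donors are affected that way, her mean log reduction roughly halves.

We advised restarting every donor with four replicated arms under antiretrovirals: vehicle (V), agonist alone (A), agonist plus control (C), and agonist plus active molecule at the same concentration (T). She should re-stimulate equal viable CD4 numbers from all four for three days.

Before examining T, she should fix a rule flagging donors whose A/V falls below one by more than replicate variation. After confirming that C/A is near one and C is well above the quantification limit, she can calculate 100 × (1 − T/C) from medians and apply a rank test.

Her report should show everyone, pooled and grouped by flag, with flagged nulls called inconclusive. Evidence for this grouping is thin, so it never justifies excluding anyone.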